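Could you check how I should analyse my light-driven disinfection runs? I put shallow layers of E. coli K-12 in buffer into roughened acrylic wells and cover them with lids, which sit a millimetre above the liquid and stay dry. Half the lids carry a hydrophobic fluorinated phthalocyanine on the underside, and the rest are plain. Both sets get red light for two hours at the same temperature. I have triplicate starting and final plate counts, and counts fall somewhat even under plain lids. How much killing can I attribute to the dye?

Counts like these fall for several reasons at once. Cells stick to rough plastic, some die in buffer or under the lamp, and others are killed by singlet oxygen from the dye. A control is useful when it shares every loss except the last.

An uncoated control can fail that test when the coating replaces the surface that cells touch. A hydrophobic fluorinated film can nearly eliminate the loss seen on bare roughened polymer, so subtracting the bare loss would understate killing. Your lids, however, stay dry above the liquid. The bacteria touch the same acrylic in both sets, and singlet oxygen has to reach them across the air gap. The plain-lid wells therefore give the right background, and you can subtract it as usual.

1. Convert colony counts to viable cells per millilitre, allowing for dilution and plated volume. Confirm that the two sets did not lose different volumes to evaporation.
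2. For each well, calculate L = log10(initial count / final count). If a final plate has no colonies, use the detection limit and report L as a lower bound.
3. Average L over the three wells in each set, and calculate its standard deviation, s.
4. Calculate the dye's effect as E = mean L(coated lid) − mean L(plain lid). This assumes that background loss and killing act independently.
5. For independent wells, calculate the standard error as √(s₁²/3 + s₂²/3), and use it to give a Welch confidence interval.
6. If you want a percentage, use 100 × (1 − 10^(−E)). This is the reduction relative to the cells that would have remained under a plain lid.

Report E with both uncorrected log reductions, the light dose, the liquid depth and the gap. Singlet oxygen travels less than about 200 nm in water, so a small effect may reflect how slowly cells reach the liquid surface.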